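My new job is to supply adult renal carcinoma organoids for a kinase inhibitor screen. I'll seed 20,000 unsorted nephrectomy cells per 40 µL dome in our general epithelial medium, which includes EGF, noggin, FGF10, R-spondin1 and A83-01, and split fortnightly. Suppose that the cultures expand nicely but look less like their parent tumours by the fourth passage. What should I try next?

I would be judging success by total growth in a culture that starts with several kinds of cell. Repeated splitting rewards whichever kind multiplies fastest, so an ingredient that helps only the unwanted kind can make the dish look healthier while making it less useful.

My digests will probably carry normal kidney epithelium, which benefits from R-spondin1 and A83-01. Adult renal carcinoma generally manages without either. What looks like tumour cells changing character could therefore be normal cells taking over, and I could end up screening healthy tubule. Removing EGF is tempting, because VHL-deficient cells make their own EGFR ligands, but most of these tumours need added EGF regardless. Nobody knows why their needs fit their genetics so poorly.

I would first compare mutant allele fractions across passages, where a decline would support overgrowth. Then I'd restart from fresh or frozen digest, with 50 ng/mL EGF and no R-spondin1 or A83-01. Noggin and FGF10 can go too. To settle the recipe, I'd plate equal numbers from several tumours and adjacent kidney in rich medium and in versions lacking one factor each. At two weeks I'd divide each count by that sample's rich-medium count, and favour omissions that leave the tumour near one while normal kidney falls. The combined omissions must then hold up over several passages, with the parental mutations retained.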